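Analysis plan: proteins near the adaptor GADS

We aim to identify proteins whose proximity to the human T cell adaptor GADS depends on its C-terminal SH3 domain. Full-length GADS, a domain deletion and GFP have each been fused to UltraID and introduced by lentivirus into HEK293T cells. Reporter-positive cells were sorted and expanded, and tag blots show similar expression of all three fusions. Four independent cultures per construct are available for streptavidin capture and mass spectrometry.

Labeling will use the standard pulse of 50 µM biotin for 10 minutes at 37°C.

That pulse can leave no detectable signal in activated, expanded primary human T cells, for which 500 µM for 16 hours in normal medium is a better starting point. Although our bait is a T cell protein, its host here is HEK293T, a line in which UltraID labels within minutes. An overnight incubation is unnecessary and could add background.

Before committing the full set, we will blot a small sample of each construct, with and without added biotin, alongside untransduced cells. We will proceed once the pulse gives a clear increase in streptavidin signal. Cultures will then be chilled, washed thoroughly to remove free biotin and lysed, and equal amounts of protein will be loaded onto beads.

We will compare log2 intensities using moderated t-tests at a 5% false discovery rate. Proteins enriched with full-length GADS over GFP will count as neighbors. Those that decline with the deletion, after allowing for bait recovery, will be reported as candidates for SH3-dependent proximity.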